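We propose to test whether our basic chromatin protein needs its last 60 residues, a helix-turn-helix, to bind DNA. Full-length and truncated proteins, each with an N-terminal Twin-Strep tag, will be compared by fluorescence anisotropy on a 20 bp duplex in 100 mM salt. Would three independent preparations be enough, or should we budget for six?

Review: Every replicate would use one modified form to represent the native protein. Added bulk can block a working surface, and repetition preserves that error. In leaves, exchanging fluorescent fragments between two partners can erase their signal from an entire organelle, possibly by covering a targeting sequence.

Here the tag might cover a DNA contact that matters only once the helix-turn-helix is gone. The same tag would then spare the full-length protein and weaken the truncation, making the domain look required.

Keep three preparations, and spend the remainder on repeating the comparison untagged, or with both tags moved. Use 20, 40 and 60 bp duplexes, since length can also reverse the answer. Where constructs disagree, favour the untagged result.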